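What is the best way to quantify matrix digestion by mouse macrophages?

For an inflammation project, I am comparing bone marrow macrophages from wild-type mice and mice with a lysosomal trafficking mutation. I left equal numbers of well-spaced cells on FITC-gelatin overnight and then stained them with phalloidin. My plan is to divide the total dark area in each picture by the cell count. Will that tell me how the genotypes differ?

Best answer: That ratio mixes digestion at podosomes with any caused by protease shed in vesicles, which could shift much more. Use the phalloidin outline to separate them. Divide spots under cells by degrading cells, and divide the remaining spots by cell-free area.

Macrophages crawl and leave tracks, so also measure both genotypes' speeds on that same gelatin. Equal speeds make extra wandering an unlikely explanation, without proving secretion.

Support for this approach comes from melanoma cells, so check that your distant counts exceed those on a coverslip incubated without cells.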